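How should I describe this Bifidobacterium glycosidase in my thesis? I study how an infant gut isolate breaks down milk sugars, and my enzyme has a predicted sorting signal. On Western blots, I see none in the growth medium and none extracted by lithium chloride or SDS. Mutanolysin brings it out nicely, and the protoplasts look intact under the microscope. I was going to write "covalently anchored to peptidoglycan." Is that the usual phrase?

A mutanolysin band arises whenever destroying the wall lets a protein go, whether it was bonded, stuck or caged there. Your entire pattern can occur in sortase-free cells, and intact protoplasts only argue against lysis. How often this happens is unknown, so check your own enzyme. Run the same fractions, equally loaded, from a motif mutant or a strain missing all sortases, and look for extra enzyme in the medium or washes. If mutants are impractical or show no change, look for the enzyme's peptidoglycan-linked peptide by mass spectrometry. Meanwhile, write "tightly wall-associated, although the linkage is undetermined."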